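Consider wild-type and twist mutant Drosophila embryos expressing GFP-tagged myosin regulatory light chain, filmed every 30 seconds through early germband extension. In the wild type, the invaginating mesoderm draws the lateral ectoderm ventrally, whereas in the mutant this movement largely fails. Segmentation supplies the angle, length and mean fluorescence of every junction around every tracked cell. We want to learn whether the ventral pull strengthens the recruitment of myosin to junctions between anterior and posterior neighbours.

The essential step is to obtain each cell's polarity amplitude, independent of its direction, before averaging. The reason follows from how the signal is built.

Let θ be a junction's angle from the anteroposterior axis. A junction is unchanged by a half turn, so the simplest polarised pattern repeats every 180°. A cell with baseline m and amplitude A, whose brightest junctions lie δ away from dorsoventral, gives

I(θ) = m − A·cos2(θ − δ).

Expanding yields I(θ) = m + a·cos2θ + b·sin2θ, with a = −A·cos2δ and b = −A·sin2δ.

The usual axis-projected score is −a, the product of strength and an alignment factor. A ventral pull turns junctions towards dorsoventral and shrinks |δ|. Going from 30° to zero doubles that score while A stays fixed.

Squaring and adding eliminates the angle, giving A = √(a² + b²). The angle itself is δ = ½·atan2(−b, −a). Since the mean of scattered vectors is shorter than their mean length, averaging a and b first would bring alignment back in.

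The procedure follows.

1. With matched fluorophore dosage and imaging, fit a and b and calculate A for every cell and frame.
2. Set time zero at extension onset, confirming it against the first lateral ectoderm divisions.
3. Plot cell elongation and cell and junction orientations to locate geometric differences.
4. Because noise alone gives a positive A, find each genotype's floor by shuffling intensities within cells.
5. Compare A, dA/dt and mean junctional density, with confidence intervals across embryos.
6. Compare |δ| and A·cos2δ separately. A gap that emerges only on projection indicates alignment.

The algebra cannot tell us whether pulling also recruits myosin, and laboratories differ on that. Test it by relating length changes to intensity changes on junctions along the pull. Enrichment predicts faster density gain than in unstretched junctions of the same stage, while equal density suggests compensated dilution.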